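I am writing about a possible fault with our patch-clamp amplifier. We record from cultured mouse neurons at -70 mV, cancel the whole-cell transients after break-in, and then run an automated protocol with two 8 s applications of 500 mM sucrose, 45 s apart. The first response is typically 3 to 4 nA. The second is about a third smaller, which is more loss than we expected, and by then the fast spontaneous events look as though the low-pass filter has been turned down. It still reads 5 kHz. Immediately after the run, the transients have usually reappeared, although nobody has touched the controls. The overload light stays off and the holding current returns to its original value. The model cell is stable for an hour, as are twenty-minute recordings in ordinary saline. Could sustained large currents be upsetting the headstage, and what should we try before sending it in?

Your amplifier is very probably fine. This looks like series resistance rising as sucrose shrinks the cell and partly obstructs the pipette tip. That resistance forms a low-pass filter with the cell capacitance, slowing spontaneous events, and the transients reappear because your original cancellation no longer matches. It also reduces the driving force during large currents, shrinking your second response. Currents of 4 nA are routine for a headstage in its whole-cell range.

To confirm, add a 5 mV test step just before and after each application, with cancellation and compensation off. A lower, slower transient indicates poorer access. You can also drive 4 nA through the model cell for 8 s twice, using 40 mV across a 10 megohm bath setting. Send the amplifier in only if that current sags or its behavior changes afterward.

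For the next recordings, use 2 to 3 megohm pipettes, start below 10 megohms of access, and compensate by about 70%. Shorten sucrose to 4 or 5 s if that reaches the plateau, and pause between applications to check access, applying gentle suction if needed. Aim to reject runs in which it changes by more than 20%. If larger rises prove unavoidable, the uncorrected ratio will understate refilling, so report both resistances and use it only to compare groups with similar resistance changes and response sizes.

Some of the lost response may also be incomplete pool refilling, so try a 90 s gap if the deficit persists with stable access.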